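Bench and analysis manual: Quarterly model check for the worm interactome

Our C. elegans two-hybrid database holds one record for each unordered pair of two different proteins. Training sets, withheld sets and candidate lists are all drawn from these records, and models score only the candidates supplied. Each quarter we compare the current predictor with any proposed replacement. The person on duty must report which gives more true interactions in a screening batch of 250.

Pooled rankings mislead when they admit self-pairs, because homodimers are so common that a model can score well on them while missing partners. Our records each contain two different proteins, so self-pairs enter neither the candidates nor the answers. No diagonal correction is needed, and the standard procedure stands.

1. Give both models identical training and withheld sets, so that differences reflect the models and not the split.
2. Remove training pairs from the candidates, since recovering a known interaction is not a discovery.
3. Take each model's top 250 and divide its withheld hits by 250. This matches the batch we can screen. Also report precision-recall area, which summarizes the whole ranking.
4. Include a baseline that multiplies the two proteins' training degrees, because favoring hubs can raise precision in any network.
5. Repeat over several splits and recommend the replacement if it leads consistently, since one split can be lucky.

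Report these figures directly as partner-finding performance, and include the usual positive and random reference pairs when screening the batch.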